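Unabsorbed carbohydrate from a concentrated milk drink holds water in the bowel. When rehydration is calculated as intake minus urine, that water is scored as retained even after it leaves in stool, and the drink looks better than it is.

Similarly, fertilisation of coral eggs in the field is credited to neighbouring colonies once sealed controls are subtracted. Those controls can miss self-fertilisation, possibly because it is delayed. Both methods make one sensible correction and then treat what is left as pure.

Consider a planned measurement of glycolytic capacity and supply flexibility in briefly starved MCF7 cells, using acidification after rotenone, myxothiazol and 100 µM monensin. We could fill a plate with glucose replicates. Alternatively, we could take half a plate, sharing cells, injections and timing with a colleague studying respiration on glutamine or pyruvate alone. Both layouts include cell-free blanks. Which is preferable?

Eliminating respiratory acid is our one sensible correction, but it does not prove the remainder glycolytic. Like stool water or selfed embryos, any other contribution would raise the estimate, and more glucose wells would merely make that estimate more precise.

The shared plate is better because it reveals the floor. After these drugs, sugar-free MCF7 cells show about 15–18% of the glucose capacity, where theory predicts none. Analyse the colleague's wells identically, using each medium's buffering power, and report their apparent capacities beside the glucose value. Since the source is unidentified and may differ with glucose present, calculate capacity and flexibility both with and without subtraction.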